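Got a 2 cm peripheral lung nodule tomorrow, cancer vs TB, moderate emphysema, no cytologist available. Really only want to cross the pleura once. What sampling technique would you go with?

I'd use a coaxial core technique under CT, with a 19G introducer and a 20G semiautomatic cutting needle. That gives you several samples from one pleural crossing, and cores beat aspiration alone for showing granulomas and for molecular testing, especially without a cytologist.

1. Check anticoagulants, platelets and INR. Ask microbiology how they want the tissue and aspirate, and use airborne precautions.
2. Plan a route that avoids bullae, fissures and vessels, even if it is slightly longer. Go through any area of pleural contact if you can.
3. Anesthetize down to the pleura without piercing it, line up in the chest wall, then cross in one smooth movement and seat the tip just inside the nodule.
4. Take four or five cores if tolerated, using a 10 mm throw, or 15 to 20 mm if it fits safely. Angle slightly between passes and favor the wall if the center is necrotic. Replace the stylet promptly each time to prevent air embolism.
5. Put three cores in formalin, split between two pots to spare tissue for molecular work. Send one or two in sterile saline for mycobacterial culture, TB PCR, and fungal and bacterial culture. Collect these before the needle goes near formalin, which would ruin the culture.
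6. Inspect each core. Firm, tan or white tissue is encouraging, while clot or mush means you should redirect. Send any pus for culture too.
7. If the patient is stable, attach a 10 mL syringe directly to the introducer and aspirate from the nodule, however the cores look. Keep some sterile for culture and TB PCR, and put the rest in formalin for a cell block. This finds fewer cancers than cores but can catch ones they miss, without another puncture. The gain after this many cores is uncertain, so track each specimen's result.
8. Seal the track with 2 to 4 mL of autologous blood or saline as you withdraw, and roll the patient biopsy side down. Get a check CT, observe for two to four hours with a chest film, and have a drain ready given the emphysema.

If the nodule abuts the pleura, ultrasound guidance is a good alternative that avoids aerated lung. If vessels leave no room for the throw, take 22G aspirates through the same introducer for cell block and culture. Should bullae block every route, navigational bronchoscopy is safer. A nonspecific result doesn't exclude cancer, so it warrants discussion of repeat biopsy or resection.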